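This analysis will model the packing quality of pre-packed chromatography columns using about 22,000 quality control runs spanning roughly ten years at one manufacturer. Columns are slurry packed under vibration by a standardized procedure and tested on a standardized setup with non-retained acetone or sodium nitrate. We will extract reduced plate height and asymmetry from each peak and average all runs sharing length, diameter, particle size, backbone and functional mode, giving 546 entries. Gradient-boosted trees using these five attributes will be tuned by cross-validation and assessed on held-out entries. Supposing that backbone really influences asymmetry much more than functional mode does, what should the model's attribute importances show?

Boosted trees give credit to attributes that reduce prediction error, so a strong backbone effect should earn substantial importance unless something else stands in for it or obscures it.

I wonder first about the ten-year span. If certain backbones were made only in certain years, drift in hardware or resin lots could be credited to them, and averaging would hide the dates without removing the bias. To reverse the ranking, though, drift would have to rival the large backbone effect and either cancel it or line up with functional mode. Packing and testing are standardized, and nothing here suggests a shift of that size or pattern. I'd expect it to nudge the importances at most.

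I also need to consider that resins come in fixed combinations of backbone, particle size and mode, so correlated attributes can share credit. Particle size could well absorb some of backbone's share. For functional mode to overtake it, however, mode would have to be a close proxy for backbone. The common modes are generally offered on several backbones, and common backbones carry several modes, so 546 entries should provide enough contrasts to separate them. With non-retained tracers, mode also has little opportunity to gain importance through adsorptive tailing.

I therefore expect backbone to rank clearly above functional mode in the asymmetry model. Shuffling backbone in the held-out entries should worsen predictions substantially, while shuffling mode should cost much less, though probably not zero. If the categories are one-hot encoded, I'd shuffle each attribute's columns together or sum their total gain. Backbone need not rank first overall, since length, diameter and particle size may also matter, and I'd trust the ordering more than the exact ratio.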